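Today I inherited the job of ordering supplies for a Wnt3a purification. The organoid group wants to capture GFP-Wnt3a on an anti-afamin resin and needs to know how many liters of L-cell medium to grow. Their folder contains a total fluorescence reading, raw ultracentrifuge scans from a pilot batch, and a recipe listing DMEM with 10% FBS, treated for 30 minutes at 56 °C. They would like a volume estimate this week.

I could divide their target by total Wnt3a concentration, but that assumes it all rides on afamin. About half sits in large assemblies even with intact serum, and their 56 °C treatment further cuts formation of the afamin complex. The pilot probably holds mostly large material, so that calculation would leave them badly short.

I'll fit the scans to c(s), remove the albumin-associated background near 4.2 S, and take the area near 7.0 S as a fraction of the Wnt signal. Then volume = target amount / (total Wnt3a concentration × 7 S fraction × column recovery). Recovery will need a small test column.

Changing the serum may save more than scaling up. Before ordering, I'll grow small cultures with the same lot left unheated, heated, or heated and topped up with purified afamin. I expect the first and third to give more complex, though only measurement will tell me how much.

I'll also have them keep the flow-through for a reporter assay. The large forms appear to be active Wnt that binding proteins such as sFRP2 can still disperse.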